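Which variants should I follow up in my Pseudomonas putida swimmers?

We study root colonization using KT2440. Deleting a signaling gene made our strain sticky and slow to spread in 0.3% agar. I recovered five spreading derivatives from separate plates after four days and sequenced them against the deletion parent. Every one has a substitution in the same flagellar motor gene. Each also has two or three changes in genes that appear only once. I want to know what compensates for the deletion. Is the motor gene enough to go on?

Not yet. First find out whether ordinary KT2440 acquires mutations in that gene on the same plates.

Independent hits are good evidence of selection, but your plates select two things: escape from stickiness and faster travel in general. Four days can be enough for one lineage to achieve both. If there are many genes through which to lose stickiness and one easy way to travel faster, the travel gene tops your table. A significance test cannot tell you which benefit put it there.

Start several wild-type plates from separate colonies, with the mutant alongside. Keep the medium, temperature, lighting and four-day incubation the same. Pick the outer edges, even where they are perfectly round, and purify them as before. This is the essential step, since wild type straight from the freezer says nothing about what the agar selects.

Sequence at least two independent edge isolates and their unselected parent. For each background, subtract the parental variants and search for large deletions as well as small changes. Compare by gene, because the exact substitutions need not match. Any gene hit on both sides is a probable adaptation to the assay.

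If the motor gene is untouched in the controls, be careful about clearing it. The chance that n controls all miss a gene mutated in a fraction f of lineages is (1 − f)^n. At f = 0.5, that is 25% for two and about 3% for five. Sanger sequencing that gene in extra isolates is cheap.

Next, return to your single hits and arrange those exclusive to the mutant by operon and pathway. Five different genes can point to one mechanism. If the deletion overactivates adhesion, expect damage to whatever switches adhesion on.

Finally, test whether the derivatives have actually lost their stickiness. In the unselected mutant, construct a pathway allele, a motor allele and the combination. Put the motor allele into wild type too, and read all plates early, before new escapers appear.

There is little evidence on how common this is across species, and the motor change could contribute to compensation. Describe both as candidates until the constructs answer that.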